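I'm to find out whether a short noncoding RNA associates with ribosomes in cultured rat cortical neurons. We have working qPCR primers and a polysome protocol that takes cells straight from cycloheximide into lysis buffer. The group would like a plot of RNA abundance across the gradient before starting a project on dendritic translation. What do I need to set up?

Our protocol alone could give me a false negative. In human cell cultures, a ribosome-associated RNA can run light unless fixed, with retention rising up to an unusually high 2% formaldehyde. I can't assume neurons behave that way, so I'll compare 0, 0.5, 1 and 2% and put up with broader peaks.

1. I'll give cultures 100 µg/mL cycloheximide for 5 minutes and keep it present thereafter.
2. I'll rock them with methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature, add glycine to 100 mM, and wash twice with cold PBS.
3. I'll resuspend in 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and protease and RNase inhibitors, then add Triton X-100 and deoxycholate to 0.5% each.
4. I'll sonicate on ice with five 10-second microtip bursts at about 30% output, clear for 10 minutes at top speed, and filter at 0.45 µm. I must record lysis yields, since they set my dose ceiling.
5. I'll load 10–50% sucrose gradients in 20 mM HEPES pH 7.6, 100 mM KCl and 5 mM MgCl₂ with inhibitors, and spin in an SW32 at 32,000 rpm for 2.5 hours.
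6. Per 400 µL of fraction, I'll add 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. After shaking for an hour at 42°C and another at 55°C, I'll purify RNA.

The deciding number is the share at 40S or heavier, for both my target and an unrelated cytoplasmic small RNA of matching abundance. If mine is already with ribosomes unfixed, our protocol stays. If only mine climbs, I want the lowest dose near maximal retention that lyses well. If they climb together, I'll suspect bystanders and back off. If both stay light, I can't claim association.

I'll label the plot as comigration. To confirm a fixed positive, I'll express aptamer-tagged RNA and the aptamer alone, pull both down from unfixed neurons, and blot for ribosomal proteins.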